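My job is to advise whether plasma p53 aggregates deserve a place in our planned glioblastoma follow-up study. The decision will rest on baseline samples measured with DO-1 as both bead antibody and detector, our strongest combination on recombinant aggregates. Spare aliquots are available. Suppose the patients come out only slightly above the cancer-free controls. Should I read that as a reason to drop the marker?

I couldn't reject the marker on that result. Using DO-1 twice can lift controls almost to patient levels, and success with purified protein tells me nothing about plasma background. Native p53 oligomers or anti-mouse antibodies might be behind it, but these readings wouldn't establish either. I need DO-1 capture with biotinylated PAb240, which detects a site revealed by unfolding. That pair gives around sixfold less patient signal and distinguishes the groups much better. I'll have the spare case and control aliquots measured that way, and base my recommendation on their separation.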